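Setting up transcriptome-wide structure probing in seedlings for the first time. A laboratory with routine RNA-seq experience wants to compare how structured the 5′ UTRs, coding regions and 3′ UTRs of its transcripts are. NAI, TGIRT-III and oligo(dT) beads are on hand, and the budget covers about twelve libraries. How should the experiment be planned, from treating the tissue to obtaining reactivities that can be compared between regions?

NAI with TGIRT-III is workable, but adenine may give the weakest signal, making A-rich UTRs look too structured. Pilot it, or buy SuperScript II, whose manganese protocol is better established for reading SHAPE adducts.

Prepare three biological replicates with matched DMSO controls, reserving six libraries for pilots and repeats. Vacuum-infiltrate seedlings with 100 mM NAI, treat for 15 minutes, quench with DTT, rinse and freeze. Select poly(A) RNA twice, fragment, and reverse transcribe (with 6 mM MnCl₂ for SuperScript II). Confirm signal on 18S rRNA, comparing exposed As with other exposed bases, before sequencing roughly 100 million read pairs per library.

Require 1,000-fold coverage, subtract background and normalize per transcript, never per region. Compare regions within transcripts, separately for each nucleotide, because composition differences can masquerade as structure. If As are weak, check that regional differences hold without them. Expect usable data mainly from abundant transcripts.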